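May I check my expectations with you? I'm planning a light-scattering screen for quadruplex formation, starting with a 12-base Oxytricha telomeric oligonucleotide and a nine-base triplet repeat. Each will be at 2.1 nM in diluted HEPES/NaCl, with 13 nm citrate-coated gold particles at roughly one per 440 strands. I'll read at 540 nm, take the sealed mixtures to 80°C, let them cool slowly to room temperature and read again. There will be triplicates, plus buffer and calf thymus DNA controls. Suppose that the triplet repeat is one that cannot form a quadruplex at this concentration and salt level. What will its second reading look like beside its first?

The scattering comes mainly from the gold, since 2.1 nM of a nine-base strand contributes almost nothing. One particle per 440 strands is about 5 pM, and the reading will rise substantially only if those particles cluster or grow.

Heating the gold with the buffer is the first possible cause. Gold cores of 13 nm do not melt or appreciably reshape at 80°C. HEPES can reduce gold salts, but a fully reduced colloid offers essentially none to feed growth. Sodium chloride screens the citrate charge, and heat speeds collisions, but diluted buffer should leave a substantial repulsive barrier, and the particles are very sparse. Aggregation would require salt near the colloid's stability limit, probably tens of millimolar for bare particles. Warming also helps short single strands adsorb through their bases, which generally protects the gold. Gold in buffer without DNA provides the relevant check.

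The surface could also concentrate strands and encourage an association that is impossible in free solution. However, bases lying against gold are less available for pairing or quartet formation, and nine bases offer little length for both anchoring and bridging. A substantial signal would need many stable links between particles, which is unlikely here.

The vessel and handling could change the particle concentration. Sealing limits evaporation, provided that the condensate is mixed back in, and negatively charged gold should be lost only modestly to clean walls. Particles this small barely settle during cooling, and reading at room temperature both times removes the direct effect of temperature.

The triplet repeat's second reading should therefore be about the same as its first, with at most a small drift comparable to that of the controls. Its signal will remain the background scattering of dispersed gold, without the marked rise expected from quadruplex-driven clustering.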